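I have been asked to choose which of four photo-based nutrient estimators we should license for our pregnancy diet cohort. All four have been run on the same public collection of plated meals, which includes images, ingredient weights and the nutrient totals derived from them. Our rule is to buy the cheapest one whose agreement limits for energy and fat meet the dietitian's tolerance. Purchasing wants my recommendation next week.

I must audit the collection's labels before opening any predictions. A few inflated ingredient weights can widen the limits severalfold, making every product fail. I will flag impossible totals, abnormal ingredient portions and sums that disagree, then inspect those photographs. I will fix weights only on independent evidence, recompute nutrients, keep real large meals, exclude irreparable records and log everything. With d as prediction minus reference, I will report mean(|d|) and mean(d) ± 1.96 × SD(d) under original and corrected labels, counting changes and exclusions. The corrected limits will decide the purchase.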